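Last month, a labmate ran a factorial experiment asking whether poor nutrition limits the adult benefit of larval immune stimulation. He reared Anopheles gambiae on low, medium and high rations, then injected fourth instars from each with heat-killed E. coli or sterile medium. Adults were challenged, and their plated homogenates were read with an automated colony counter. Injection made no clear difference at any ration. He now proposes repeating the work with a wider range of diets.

He should fix the stimulus before adding diets. Even well-fed larvae may gain no adult protection from heat-killed E. coli, so his design probably contained no benefit for nutrition to alter. The likely reason is that dead cells fail to provide stimulation lasting across metamorphosis.

At every ration, he should inject 69 nL of fresh, live, tetracycline-sensitive E. coli into the mesothorax. An OD600 near 5 is a starting point, adjusted by plating to deliver around 34,000 colony-forming units. Under normal rearing, he can expect treated adults to carry very roughly a third of the control load after challenge. Using a resistant challenge strain and tetracycline agar keeps larval survivors off the counter.

He should retain the medium and killed groups and add untreated larvae and undegradable microspheres. Persistence has not been established as the cause, but beads succeeding where dead cells fail would favor it. Should both beads and live cells fail on the standard diet, he needs to check his injections. Once protection is evident, he can test the ration-by-treatment interaction, allowing for differences between the sexes.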